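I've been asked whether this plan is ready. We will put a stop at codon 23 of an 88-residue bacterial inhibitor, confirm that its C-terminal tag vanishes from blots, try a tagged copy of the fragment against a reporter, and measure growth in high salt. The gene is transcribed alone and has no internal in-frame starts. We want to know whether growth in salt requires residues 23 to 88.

Polarity is the usual objection, but this transcript has no downstream gene to suffer.

What catches my eye is a tagged peptide representing a bare one. Added bulk can spoil a small molecule's contacts, and a fragment this short can apparently be fully active until it is tagged. If we were calling the allele null, I would need to compare it, untagged, with one making no peptide.

But our question concerns only the last 66 residues, and the mutant lacks those whether its fragment works or not. The tag may well silence the fragment in the reporter assay without changing what normal growth would mean, namely that the missing portion is unnecessary in salt. I'll run the plan as written.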